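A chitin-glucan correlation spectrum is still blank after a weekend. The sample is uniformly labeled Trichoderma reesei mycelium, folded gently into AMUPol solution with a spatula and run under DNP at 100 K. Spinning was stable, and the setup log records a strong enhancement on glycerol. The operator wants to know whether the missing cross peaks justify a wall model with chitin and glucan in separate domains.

The enhancement was checked only on solvent, in a sample that was only gently mixed. Such walls can remain unenhanced, so the blank spectrum says nothing about domains.

Grind about 5 mg of mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Longer mixing cannot replace this. Confirm the microwave on/off ratio on the wall peaks at 99–105 ppm before repeating the correlation. Aim for roughly 30, worth about 900-fold in time, although that benchmark rests on one species.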